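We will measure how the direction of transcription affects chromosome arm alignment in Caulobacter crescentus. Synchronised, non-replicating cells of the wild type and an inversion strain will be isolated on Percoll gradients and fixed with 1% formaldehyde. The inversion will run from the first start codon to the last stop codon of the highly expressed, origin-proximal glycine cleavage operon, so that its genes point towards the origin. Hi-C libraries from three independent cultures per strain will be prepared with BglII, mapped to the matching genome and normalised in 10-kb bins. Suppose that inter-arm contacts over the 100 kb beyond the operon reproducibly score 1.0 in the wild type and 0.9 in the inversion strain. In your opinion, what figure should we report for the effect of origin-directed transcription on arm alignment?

You should report no figure for origin-directed transcription from this design. The 10% decrease describes only the effect of this particular inversion.

Inverting from start codon to stop codon leaves the promoter and leader outside the flipped segment. The genes will point towards the origin but lose their promoter, while the native promoter still fires away from the origin into antisense sequence. Strong origin-directed transcription will therefore probably never occur, and the small change could reflect lost or altered transcription. Replication cannot separate these explanations.

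Rebuild the inversion to include the promoter, leader and terminator, confirm comparable expression by strand-specific RNA measurement, and then repeat the Hi-C.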